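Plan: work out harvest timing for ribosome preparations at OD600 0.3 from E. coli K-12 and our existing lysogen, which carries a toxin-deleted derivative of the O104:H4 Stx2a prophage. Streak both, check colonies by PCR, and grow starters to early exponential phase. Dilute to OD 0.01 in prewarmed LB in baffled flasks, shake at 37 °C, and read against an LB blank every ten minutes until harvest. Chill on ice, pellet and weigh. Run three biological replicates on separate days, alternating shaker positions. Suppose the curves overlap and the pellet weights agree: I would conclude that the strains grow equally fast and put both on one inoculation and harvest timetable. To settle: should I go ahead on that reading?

Going from OD 0.01 to 0.3 takes about five doublings, or roughly 100 to 150 minutes in warm LB. Ten-minute readings give you ten to fifteen points, and although the earliest will be noisy, enough remain to define the harvest time. A 10% difference in doubling time would accumulate to roughly half a doubling, which should visibly separate the curves.

Nutrient or oxygen limitation could make different strains look alike by imposing a shared ceiling. However, growth in LB generally only begins to slow around your harvest density, and normally filled baffled flasks should supply enough oxygen until then. Exponential starters and prewarmed medium also leave little lag to confuse the comparison.

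The prophage is the most specific concern, since deleting the toxin genes does not prevent spontaneous induction and lysis. Nothing in your procedure should provoke a strong SOS response, though. Even if 1% of cells lysed each generation, the cumulative deficit would be about 5%, delaying harvest by roughly two minutes. Released phage should not sweep through the culture because the lysogens are immune. Any loss large enough to disturb the timetable would appear in the curves you are measuring.

Filamentation or altered cell size could make equal optical densities represent different cell numbers, but you are scheduling the collection of biomass, which optical density tracks well enough. Wet pellets will be small, roughly half a gram per litre, so their weights provide a coarse supporting check. The prophage might also affect metabolism in other media or later in growth, but your timetable depends on neither.

If the curves overlap and the pellet weights agree, go ahead as planned and put both strains on one timetable. I am confident that the risk of a meaningful hidden difference in net growth is low, because you are measuring it in the same medium and over the same range that you will use for the preparations.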